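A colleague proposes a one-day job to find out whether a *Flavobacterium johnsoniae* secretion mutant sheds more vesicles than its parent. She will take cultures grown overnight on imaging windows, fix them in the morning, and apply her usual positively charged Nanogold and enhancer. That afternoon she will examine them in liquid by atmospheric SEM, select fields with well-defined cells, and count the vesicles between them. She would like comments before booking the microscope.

The plan needs a second day. Her labeling will define outer membranes and filaments beautifully, but it leaves released vesicles indistinct even in heavy shedders. Selecting well-defined cells offers no protection, and she could conclude that the strains are alike without having seen their vesicles. Following the gold with modified NCMIR staining makes them visible enough to count.

Her morning can begin as intended, with everything done on the window. Fixation takes 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate at pH 7.4. Labeling takes 20 minutes with the 1.4 nm Nanogold at 6 µM, and enhancement takes 10. She should work in a fume hood at room temperature and rinse with double-distilled water between labeling, enhancement and each stain.

The addition should be adopted whole. She washes with 0.15 M cacodylate containing 2 mM calcium chloride at pH 7.4, then uses that buffer to apply 2% osmium tetroxide and 1.5% potassium ferricyanide for 20 minutes. She should check the bottle, since the standard NCMIR recipe uses ferrocyanide. Next come filtered 1% thiocarbohydrazide for 20 minutes and 2% aqueous osmium tetroxide for 30. The samples spend the night in 2% uranyl acetate at 4 °C. After 2 minutes in 0.4% lead citrate, they are ready to image in glucose solution.

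She also needs a known vesicle-rich strain, with and without the counterstain, and a stained medium-only blank. If the blank has particles or neither preparation reveals vesicles, she should turn to negative-stain TEM.

Her report should give vesicles per cell and per area, covering only what stays near the window. Processing is unlikely to create vesicles generally, because counterstained wild-type cells show almost none, though extra blebbing from a fragile mutant hasn't been excluded.

I recommend moving the booking to the following day and counterstaining both strains.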